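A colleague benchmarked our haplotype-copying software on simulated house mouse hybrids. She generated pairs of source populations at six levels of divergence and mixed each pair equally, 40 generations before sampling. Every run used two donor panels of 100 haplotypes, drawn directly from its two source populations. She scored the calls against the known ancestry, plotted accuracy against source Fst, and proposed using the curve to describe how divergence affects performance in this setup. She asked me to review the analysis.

Her analysis is appropriate. Source Fst becomes a poor guide when sources are seen through stand-in donors that may be about equally related to both, as can happen across real populations. Here the donors come from the sources themselves, so greater divergence directly produces more distinguishable panels. The date, proportions and panel sizes are also fixed, and accuracy is scored against the truth. Accuracy should therefore rise with Fst, and a separate measure of panel contrast would add little. She should go ahead with the curve as proposed.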